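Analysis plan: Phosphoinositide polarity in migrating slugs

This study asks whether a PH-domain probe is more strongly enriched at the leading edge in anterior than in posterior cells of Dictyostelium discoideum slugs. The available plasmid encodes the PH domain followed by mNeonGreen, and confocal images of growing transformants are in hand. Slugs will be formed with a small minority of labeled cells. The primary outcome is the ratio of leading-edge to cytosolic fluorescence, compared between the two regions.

Rebuild the probe before collecting polarity data, making both mNeonGreen-linker-PH and PH-Achilles. The existing fusion ends in mNeonGreen's free C-terminus, so it may perform well during growth yet become undetectable in most slug cells. Because laboratories disagree about this loss, and reordering is known to help only with Lifeact, all three constructs will be evaluated locally.

1. Vector, promoter and acquisition settings will be identical.
2. Background-subtracted intensity will be recorded in growing cells and in both regions of about ten undiluted slugs per construct. Dilution would disguise widespread signal loss as sparse labeling.
3. Retention will be computed as median slug intensity divided by median growing-cell intensity. Constructs falling far below Achilles will be dropped.
4. The mNeonGreen-first probe will be adopted if it retains signal, lacks aggregates and agrees with an independent localization marker. Otherwise, PH-Achilles will be used, subject to the same checks.

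Only then will mixed slugs be imaged. Regional median enrichment ratios will be compared as pairs within each slug.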